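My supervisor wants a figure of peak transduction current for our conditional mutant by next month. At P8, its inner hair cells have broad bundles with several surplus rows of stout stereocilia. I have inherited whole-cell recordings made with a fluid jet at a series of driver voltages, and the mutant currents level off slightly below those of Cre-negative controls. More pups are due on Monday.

Each trace sums the current through whichever channels the jet managed to open. In bundles this bulky, some rows may barely be stimulated, and harder driving can tear them apart. The inherited plateau may therefore fall short of the maximum.

For the new pups, I will cap the sinusoid below the splitting range and insert a 100 ms push toward the tallest row between identical five-cycle, 50 Hz bursts. The push starts around a quarter of peak drive and grows cautiously until burst two gains nothing more. I will pilot releasing versus holding it, check that channels still close if it is held, and use one timing throughout.

The figure should show mean peak-to-peak currents I1 and I2, plus I2/I1, by genotype. Ratios exceeding one only in mutants would suggest that the old comparison shortchanged them. Each cell's largest repeatable current is my estimate, although it cannot prove full recruitment.

Support for this approach is limited, so I will also run pairs without the push, recheck a small stimulus, and drop sweeps following separation or lasting current loss.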